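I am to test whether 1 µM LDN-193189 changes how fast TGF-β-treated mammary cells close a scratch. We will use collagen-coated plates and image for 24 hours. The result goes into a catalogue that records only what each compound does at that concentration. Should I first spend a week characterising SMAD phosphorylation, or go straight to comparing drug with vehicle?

An inhibitor is involved, so I should ask whether I am counting on it to give me a zero. Things that are nominally off often retain enough activity to matter. Fly transgenes encoding certain Wnt signals can kill the animal without their activator, probably because the promoter leaks.

The equivalent here is real. This dose abolishes BMP-induced SMAD1/5 phosphorylation but only reduces the TGF-β-induced signal. If I took unchanged migration to mean that SMAD1/5 is dispensable, I could be wrong.

But that error needs a claim about the pathway, and the catalogue makes none. Whatever phosphorylation survives is part of what this compound does at this dose, and a week of blots couldn't change the entry. I'll go straight to drug versus matched vehicle, with TGF-β in both, and report the closure rates as the effect of 1 µM LDN-193189.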